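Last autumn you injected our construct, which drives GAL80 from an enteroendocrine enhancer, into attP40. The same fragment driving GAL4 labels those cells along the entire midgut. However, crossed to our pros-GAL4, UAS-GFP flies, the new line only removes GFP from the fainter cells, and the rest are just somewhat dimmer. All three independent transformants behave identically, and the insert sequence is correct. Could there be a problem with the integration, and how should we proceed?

The integration is very unlikely to be at fault, as three transformants agree and the dimming shows that GAL80 is active in the right cells. Most likely there is too little of it. GAL80 must bind GAL4 directly, whereas GAL4 amplifies its output, so even a weak enhancer can look convincing as a driver.

Try two copies first, comparing zero, one and two at identical imaging settings. Progressive dimming confirms a dosage problem. If the same cells stay bright, your fragment may be weak in certain enteroendocrine subtypes. Check homozygotes against an empty attP40 control, since the site can have phenotypes of its own.

If two copies aren't enough, rebuild with codon-optimised GAL80 plus IVS, Syn21 and p10 elements, or amplify by using the enhancer to drive LexA with LexAop-GAL80.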